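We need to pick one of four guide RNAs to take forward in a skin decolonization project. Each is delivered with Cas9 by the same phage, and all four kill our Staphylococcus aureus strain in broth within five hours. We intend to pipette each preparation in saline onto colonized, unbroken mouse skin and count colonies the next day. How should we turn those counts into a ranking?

Start from what removes a colony from the count. A cell must receive phage DNA, make Cas9 and its guide, and suffer a lethal cut. Call the successive conditional probabilities a, e and g. Ignoring regrowth, survival relative to non-targeting phage is

S = 1 − a × e × g.

You want to rank g. However, killing takes hours, while a small saline dose dries in about 15 minutes, probably driving e toward zero. Then S approaches 1 for every guide. Extra phage or complete adsorption can only raise a to 1, so even 500 particles per cell may do nothing detectable.

The ranking therefore needs a moist site. Mix 10 µL of each stock, at matched titers, into about 40 µL of sterile, antimicrobial-free hydrogel that harms neither phage nor bacteria. Spread it, leave it wet, and confirm in a pilot that moisture lasts your five hours. Rank by

−log₁₀ S = mean log₁₀ CFU (non-targeting, gel) − mean log₁₀ CFU (guide, gel),

where CFU means colony-forming units. The evidence is thin, and gel may also improve contact. Run one guide and the control in saline to check whether the vehicle matters.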